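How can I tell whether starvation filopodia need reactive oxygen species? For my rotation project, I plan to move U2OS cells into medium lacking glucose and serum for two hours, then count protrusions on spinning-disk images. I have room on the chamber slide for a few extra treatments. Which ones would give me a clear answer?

Most people would add an antioxidant such as propyl gallate and look for a drop. In starved U2OS cells, though, 20 µM propyl gallate raises filopodia number, so you would dismiss ROS even though the response depends on H₂O₂.

Use catalase instead. Starve cells with and without 60 µg/mL catalase in the medium, and expect far fewer filopodia with the enzyme. Give another starved well heat-inactivated catalase to control for added protein. Finally, treat a well of fed cells with 0.2 mM H₂O₂ for two hours to reproduce the response without starvation.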